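In tidal spirometry of awake dogs, a scooped or flattened expiratory flow-volume curve is the usual sign of lower airway obstruction. Taking its absence as evidence against obstruction is unsafe. Dogs with severe bronchomalacia, cough and expiratory effort exhale quickly at first, then trail off in a long low-flow tail, without scooping or flattening. Expect the tail to occupy about three quarters of expiration, against very little in healthy dogs. Because it moves little air, it barely registers on a volume axis. The loop is still abnormal, with a raised ratio of peak expiratory to peak inspiratory flow.

Measure the tail against time. Acclimate the dog for several minutes to a quiet room and a snug facemask, keeping its head neutral. Using a calibrated, size-matched pneumotachograph sampling at 200 Hz, collect 5–10 repeatable, artifact-free breaths. On the flow-time plot, divide the time from flow falling below 25% of its expiratory peak until end expiration by total expiratory time. Then integrate flow, with volume falling from tidal volume to zero during expiration, and express the area under this volume-time curve as a percentage; one way is to divide by tidal volume times expiratory time. Both indices clearly separate these dogs from healthy ones, whereas concavity indices do not. As workable but unvalidated starting cutoffs, flag a low-flow fraction above 0.14 or an area of 31% or less.

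A possible explanation is that abdominal effort drives early emptying and flow limitation produces the tail. Alternatively, active expiration from any respiratory disease might cause rapid emptying followed by a near-pause. Time-based plots capture the pattern either way, but it is not known to be specific to bronchomalacia.

If a tail looks doubtful, reseat the mask, re-zero the flow signal and record again.

The pattern is established in mostly small-breed dogs with severe bronchomalacia accompanied by milder tracheal collapse. It is untested in milder bronchomalacia, large breeds, and dogs without expiratory effort or tracheal collapse, so do not assume that a missing tail excludes bronchomalacia. Scooping remains a recognized sign in bronchitis.

By default, read flow-time and volume-time plots alongside every loop from a coughing dog, calculate both indices, and leave the diagnosis of bronchomalacia to bronchoscopy.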